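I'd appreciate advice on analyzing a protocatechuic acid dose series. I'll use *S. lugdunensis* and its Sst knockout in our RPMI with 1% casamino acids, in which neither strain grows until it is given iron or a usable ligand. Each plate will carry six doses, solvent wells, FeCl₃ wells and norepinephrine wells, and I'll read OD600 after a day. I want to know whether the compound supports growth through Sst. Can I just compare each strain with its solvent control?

Judging hastily from raw OD could make you count color from the compound as growth, so include cell-free blanks at each dose. With those, your comparison is right.

There is a known trap in serum-free RPMI with casamino acids, where the parent can get iron through Sst without added ligand and outgrow the knockout before any compound is involved. Your parent doesn't grow unaided, so you already have the baseline that adding serum would be meant to create. Keep your medium and your present lot of casamino acids.

Inoculate washed cells at equal densities, using independent cultures as replicates. Read your controls as usual: iron should support both strains, and norepinephrine only the parent. After blank correction, calculate OD at each dose minus OD with solvent, separately for each strain, and plot the differences against dose.

If both curves rise alike, conclude that the benefit doesn't require Sst. If neither rises, report no benefit over that range. If only the parent's rises, report that protocatechuic acid supports growth through Sst.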